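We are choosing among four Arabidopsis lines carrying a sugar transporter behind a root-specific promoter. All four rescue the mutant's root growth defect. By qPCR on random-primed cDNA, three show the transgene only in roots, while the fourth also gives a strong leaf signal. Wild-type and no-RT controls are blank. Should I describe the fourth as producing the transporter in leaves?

First identify the strand, because random priming also captures antisense RNA. Neither promoter nor rescue establishes restriction. In mouse thymus, antisense may explain why RIP-mOVA appears broadly expressed while RIP-OVAhi, sharing its promoter, appears restricted. Your plants need their own test.

Reverse transcribe the fourth line's root and leaf RNA separately with reverse primer (sense), forward primer (antisense) and no primer (background). Quantify against standards, subtract background, and report sense copies and their fraction of the total. Only sense RNA supports leaf expression, which you should confirm in situ.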